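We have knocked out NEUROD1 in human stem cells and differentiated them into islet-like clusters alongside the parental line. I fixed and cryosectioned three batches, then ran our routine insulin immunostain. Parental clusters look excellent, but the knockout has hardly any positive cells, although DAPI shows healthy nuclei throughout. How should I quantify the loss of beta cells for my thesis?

Establish your staining conditions on knockout clusters before counting anything. NEUROD1 helps drive insulin transcription, so cells may remain while making too little insulin to register. Bright parental clusters cannot exclude that.

On adjacent knockout sections, compare retrieval and permeabilization treatments against no-primary controls. One candidate is 10 minutes in −20°C acetone followed by 10 minutes of air-drying before blocking, though it may not suit insulin. Use the clearest specific condition for both lines, cross-check identity with NKX6.1 and chromogranin A, and report number separately from brightness. Meanwhile, write "few insulin-positive cells were detected."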